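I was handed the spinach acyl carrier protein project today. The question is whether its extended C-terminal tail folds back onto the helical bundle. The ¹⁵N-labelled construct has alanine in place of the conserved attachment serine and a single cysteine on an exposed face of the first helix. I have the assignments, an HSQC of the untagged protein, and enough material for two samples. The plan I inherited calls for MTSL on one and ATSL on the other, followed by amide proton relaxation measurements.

My first question is whether the two samples will have the same conformations. That can fail when the label rides on a phosphopantetheine arm. There, ATSL's head group can restrict the arm into two long-lived states and split the key peaks, so I would make the reference by reducing the MTSL sample with ascorbate.

This construct has no attachment serine, so it cannot carry an arm. My label goes on an ordinary surface cysteine, where ATSL is a conventional reference. I will follow the plan as written.

1. I will remove reductant and divide one preparation in two, so that the samples share a history.
2. Each half gets a tenfold excess of its reagent for 16 hours at 20 °C. I will then remove free label by size exclusion into the same buffer and confirm both masses. Incomplete MTSL labelling would weaken the apparent effect.
3. I will match concentration, pH and temperature, and keep DTT and TCEP away because they release either tag.
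4. As with any reference, I will lay the ATSL spectrum over the untagged one, count peaks and work out Δδ = √(0.5ΔδH² + 0.1ΔδN²). I want single peaks, with modest changes mainly beside the cysteine.
5. I will measure amide proton R₂ on both tubes with identical settings, beginning near 0, 8, 16 and 24 ms. The tail may decay slowly enough to need longer delays.
6. For each residue I will take Γ₂ = R₂(MTSL) − R₂(ATSL). A peak that disappears gets no rate, only a note that it comes within roughly 10 Å of the label at least briefly.

Broadening around the cysteine is expected whatever the tail does. What would answer the question is a run of enhanced rates along the tail itself. I can start both reactions this evening.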